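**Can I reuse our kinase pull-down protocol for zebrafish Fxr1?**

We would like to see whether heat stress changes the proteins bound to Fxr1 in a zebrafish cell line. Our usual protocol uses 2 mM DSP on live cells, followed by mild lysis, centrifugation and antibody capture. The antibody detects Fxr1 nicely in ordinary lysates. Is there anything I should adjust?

**Best answer:** A pull-down samples only what remains dissolved after centrifugation. Fxr1 occupies bulky RNA-protein assemblies, and millimolar DSP may link them into material that sediments. Drop to about 10 µM for 30 minutes at room temperature, and test from 0.5 to 100 µM alongside untreated cells. Merely halving your dose a few times could miss a window a hundredfold or more below it. I am inferring this from the related FMRP, so blot supernatants and pellets, with and without stress. Use the highest dose that shifts neither Fxr1 nor a known partner into the pellet.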